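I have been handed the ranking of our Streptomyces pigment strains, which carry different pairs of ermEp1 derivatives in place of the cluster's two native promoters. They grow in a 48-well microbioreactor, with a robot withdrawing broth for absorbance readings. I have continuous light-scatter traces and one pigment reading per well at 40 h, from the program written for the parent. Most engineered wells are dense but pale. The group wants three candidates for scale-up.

Ordinarily I would sort the absorbances, but that assumes every strain shares the parent's schedule. These promoters can start production about half a day later and sustain it for days, so a pale well could still win.

My main job is therefore to reprogram the sampling. I will shortlist at 90 h, then run candidates and parent in triplicate, sampling every 12 h through at least 96 h, plus 18 and 30 h. Sister wells can supply dry weights and HPLC samples for congeners. I will bracket onset between the last negative and first positive readings, extend any rising curve, and rank each strain at its own maximum.

I also need timing separated from strength. Reporter fusions sampled on that schedule will give me (sample activity − promoterless activity) / dry biomass, which I can check against cluster RNA. Single replacements will test balance, since the strongest pair may not yield most.

Evidence for the delay is thin, and microwells may behave differently. My early samples will tell me.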